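What if the standard responds to the experiment? Leaf biologists set the minimum of the peroxide sensor HyPer7 with DTT, a reducing agent. In leaves with disturbed redox balance, DTT can oxidise the sensor instead, probably by provoking peroxide production. The minimum is then too high, and oxidation is underestimated. Any measurement expressed against a reference inherits that reference's behaviour.

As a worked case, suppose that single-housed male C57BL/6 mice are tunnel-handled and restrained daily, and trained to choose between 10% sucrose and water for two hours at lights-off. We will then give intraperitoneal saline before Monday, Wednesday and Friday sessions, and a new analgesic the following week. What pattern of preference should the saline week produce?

Preference is sucrose expressed against total fluid, so anything that inflates the total lowers the score. The injection resembles DTT in being a supposedly neutral step, and total fluid is the standard it disturbs. The direction has to be known from the mice: an unfamiliar injection can raise water intake, probably through stress, while sucrose intake barely moves. With sucrose at 2 mL, a rise in water from 0.06 to 0.6 mL takes preference from 97% to 77%. Expect dips on injection days and recovery between them. A similar dip next week could be blamed on the analgesic.

A faulty calibrant can be replaced, but this reference must be allowed to settle. On the limited evidence available, the response persists with alternate-day injections and fades with daily ones. Inject saline before sessions on consecutive days, right up to dosing, allowing about two weeks. Disregard normal drinking on rest days, and proceed when water intake after injection matches that of three or four uninjected sessions.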